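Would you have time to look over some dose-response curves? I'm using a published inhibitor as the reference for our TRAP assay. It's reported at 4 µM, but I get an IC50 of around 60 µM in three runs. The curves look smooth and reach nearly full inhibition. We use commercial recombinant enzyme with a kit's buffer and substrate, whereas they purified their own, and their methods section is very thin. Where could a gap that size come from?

My first suspect is substrate competition, as kits often use substrate well above Km, which inflates a competitive inhibitor's IC50. Measure Km in the kit buffer, then repeat the curve at Km and at the kit concentration. If the IC50 falls, compare Ki values, using Ki = IC50/(1 + [S]/Km).

If it barely moves, check pH and enzyme form. Recombinant TRAP is often uncleaved 5a, while purified enzyme may be cleaved 5b, and their inhibitor sensitivities can differ. Try their pH and cathepsin L activation, and ask the authors about species, substrate, reductant and preincubation. Failing that, make a fresh inhibitor stock and try a 30-minute preincubation.

Do send the curves, with Hill slopes and the kit details. A reproducible 60 µM still works as your internal reference.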